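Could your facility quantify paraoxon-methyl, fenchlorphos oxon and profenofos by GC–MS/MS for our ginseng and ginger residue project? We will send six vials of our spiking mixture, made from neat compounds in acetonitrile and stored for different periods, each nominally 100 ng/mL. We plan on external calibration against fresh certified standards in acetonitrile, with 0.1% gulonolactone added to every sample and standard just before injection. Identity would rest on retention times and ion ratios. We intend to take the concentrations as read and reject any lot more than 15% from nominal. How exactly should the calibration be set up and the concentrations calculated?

These organophosphates can be lost on active inlet surfaces, so their response depends on what is injected with them. Ginseng or ginger extract could enhance it considerably, but the submitted vials contain only a mixture in acetonitrile, matching the standards. Gulonolactone at 0.1 percent is about 1 mg/mL, ten thousand times each analyte's concentration, so it should dominate surface protection in both and swamp minor differences in composition.

That excess also means any reaction with the protectant should remove the same fraction from samples and standards, and addition just before injection leaves little time for it. Hydrolysis during storage would be a real loss, which is what the test should detect. The resulting phenols should not pass the parent compounds' retention time and ion ratio criteria. Injection scatter of a few percent is comfortably smaller than the 15 percent limit. External calibration is therefore very likely to be adequate.

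Prepare a blank and fresh standards at 50, 75, 100, 125 and 150 ng/mL. Treat every solution identically, for example by adding 50 microliters of 2 percent protectant stock to 950 microliters. After ordinary inlet conditioning, inject the standards before and after the six samples, running each sample in triplicate. For each compound, fit quantifier peak area against the concentration before protectant addition, using a straight line with a free intercept.

Each concentration is then the mean sample area minus the intercept, with that difference divided by the slope. The identical dilution cancels, and no recovery or matrix correction is needed. Take the values as read, as intended, and accept a lot when all three compounds fall between 85 and 115 ng/mL.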